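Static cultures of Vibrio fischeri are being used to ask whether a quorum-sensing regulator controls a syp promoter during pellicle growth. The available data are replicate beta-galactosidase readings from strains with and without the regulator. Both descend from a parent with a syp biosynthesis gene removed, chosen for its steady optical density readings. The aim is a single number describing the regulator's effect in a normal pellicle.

Start with what sets each reading. Write log activity as

y = b + rx + mz + ixz,

where x is 1 if the regulator is deleted, z is 1 if the biosynthesis gene is deleted, and each is otherwise 0. Here b is the wild-type level, r and m are the separate deletion effects, and i is their interaction.

The existing strains give b + m and b + r + m + i. Subtraction removes m but leaves r + i. A convincing difference could therefore be almost entirely interaction, and more replicates cannot reveal that.

Only the matrix-intact pair gives r. Grow all four genotypes together without shaking, using one reporter. Homogenize entire cultures and check aliquot agreement, switching every strain to protein normalization if clumps persist. With natural logs, exp(r) is the fold change wanted. Report the absolute difference beside it, and test i by two-way ANOVA.

An effect confined to the blocked background, and confirmed in rebuilt strains, should be called background dependent. Little is known about how often i matters, so it must be measured.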